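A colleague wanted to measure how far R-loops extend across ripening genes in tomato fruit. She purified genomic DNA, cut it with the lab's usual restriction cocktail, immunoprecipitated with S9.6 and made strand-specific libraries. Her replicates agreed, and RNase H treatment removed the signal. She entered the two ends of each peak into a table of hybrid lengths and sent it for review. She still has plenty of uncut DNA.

These peaks arise when the antibody grips a hybrid and brings down everything on the same fragment. After restriction digestion, that includes flanking duplex, so the peaks are too wide and most edges fall at restriction sites. Her data identify loci adequately, but lengths require a new digest.

The decisive change is to use mung bean nuclease. It degrades the displaced strand and cuts at the hybrid–duplex junction, while the hybrid remains largely intact overnight. She should not treat S1 as interchangeable. S1 puts boundaries in the wrong place, even in short digests, and gives weaker enrichment and less faithful strand-specific maps. It may attack the hybrid, although this is unproven and other conditions might suit it better. Neither dsDNase nor dsDNA Fragmentase solves the problem.

She should proceed as follows.

1. Treat uncut DNA with 5 U of mung bean nuclease in 100 µl at 37 °C overnight. This amount was set for TaKaRa enzyme on Arabidopsis DNA, so try doses on either side and keep one that tightens edges without sacrificing known peaks.
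2. Extract with phenol-chloroform and sonicate to roughly 250 bp.
3. Capture with S9.6, build a single-stranded DNA library and sequence it.
4. Call boundaries where read starts accumulate, since sonication contributes randomly placed ends.

Three controls should accompany the work. An aliquot pretreated with RNase H should lose its signal. A parallel restriction library should show the same loci and strands, with the nuclease peaks usually shorter and much less often ending within 5 bp of a restriction site. Finally, she should digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. Reads should begin at its known junction.

Her revised table should describe the edges as averages across cells. Near-single-base accuracy has only narrow synthetic support, and the restriction comparison shares any S9.6 bias.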